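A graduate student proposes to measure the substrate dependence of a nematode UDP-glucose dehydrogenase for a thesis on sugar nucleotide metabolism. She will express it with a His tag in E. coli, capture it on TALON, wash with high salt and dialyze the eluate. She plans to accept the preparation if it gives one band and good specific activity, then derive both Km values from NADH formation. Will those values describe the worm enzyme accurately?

**1. The usual approach trusts a clean gel and good activity, but both can miss a bound inhibitor. Why does that matter here?**

Human UDP-glucose dehydrogenase from E. coli passes both tests while carrying UDP-4-keto-xylose, which survives salt, dialysis and gel filtration. That preparation lags, and its apparent Km is about twice as high for UDP-glucose and very roughly ten to twenty times as high for NAD+. Bench experience suggests that nematode enzyme carries the inhibitor too, so she should check hers.

**2. How should she check?**

She should scan about 7 mg/mL of imidazole-free protein in a short-path cuvette, boil it for one minute, cool it, centrifuge it and scan the supernatant. With path lengths matched, nucleotide per subunit is (supernatant A262 / 9,820) divided by ((original A280 − supernatant A280) / ε). Here ε is her subunit's molar extinction coefficient, replacing the human value of 50,600.

She should also watch for a lag at 340 nm, preferably by stopped flow, using 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Human enzyme preincubated for five minutes in 1 µM UDP-xylose serves as a positive control. Finding neither nucleotide nor lag would justify her original purification, while a lag alone points elsewhere.

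**3. What should she do if nucleotide is present?**

She should try the wash that works for the human enzyme, checking that her protein tolerates pH 9.2. The loaded column is washed to baseline with 50 mM Na/K phosphate, pH 7.8, containing in turn 300 mM NaCl with 5 mM imidazole, then 1 M NaCl, then 10% glycerol.

Next comes **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak passes, with 20 column volumes as a first guess. Glycerol is omitted because it complexes borate and lowers the pH. She then elutes with 300 mM imidazole in phosphate, dialyzes and repeats the checks, first lengthening the wash if nucleotide remains. She should take her Km values from active protein with nucleotide near zero.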